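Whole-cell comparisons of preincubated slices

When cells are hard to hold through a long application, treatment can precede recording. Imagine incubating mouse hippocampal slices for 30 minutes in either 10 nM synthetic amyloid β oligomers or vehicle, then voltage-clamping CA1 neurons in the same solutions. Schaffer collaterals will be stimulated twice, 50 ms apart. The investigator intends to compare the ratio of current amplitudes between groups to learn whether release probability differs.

At these synapses, this dose can enhance release while leaving the ordinary paired-pulse ratio unaltered. Voltage clamp offers no protection, since the currents still pass through AMPA receptors that can desensitize or saturate. Because findings differ among laboratories, determine the direction optically in each preparation.

Reserve slices from both incubation chambers for FM1-43 imaging. In 10 µM NBQX and 50 µM APV, load terminals with 1,200 stimuli at 10 Hz, keeping 20 µM dye present from 3 minutes before the train until 2 minutes after it. Rinse in 0.2 mM ADVASEP-7 for 15–20 minutes. Stimulate again at 10 Hz, collect frames 15 seconds apart, and fit the half-life of dye loss.

The patch recordings then take a supporting role. Inhibit desensitization with 100 µM cyclothiazide in both groups, comparing ratios before and 10 minutes after addition against time-matched solvent recordings. The drug itself can move control ratios either way or not at all.

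Make half-life without cyclothiazide the primary outcome, and report faster unloading as increased release even when the current ratios are identical.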